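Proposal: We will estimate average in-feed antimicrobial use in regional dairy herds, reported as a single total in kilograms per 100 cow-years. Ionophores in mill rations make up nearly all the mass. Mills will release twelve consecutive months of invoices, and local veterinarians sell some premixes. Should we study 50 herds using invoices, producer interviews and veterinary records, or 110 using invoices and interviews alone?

Review: Seasonal feeding is the obvious concern, but a full year of invoices covers it.

I paused longer over the second design, where one source vouches for another that can have the same omissions. Such agreement misleads when whatever escapes both is a substantial part of the answer. That happens when counting herds that use medically important drugs: premixes from veterinarians bypass the mill, can go unmentioned in interviews, and leave the agreed count well short.

Your outcome, however, is total mass, nearly all of it ionophores that the mills record. A brief veterinary treatment can change a herd from nonuser to user of a particular drug while barely moving that total. Adding practice records would cost more than half your herds and change the average very little. Take the 110 herds, calculate drug mass from invoiced feed weights and concentrations, and confirm by interview as proposed.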